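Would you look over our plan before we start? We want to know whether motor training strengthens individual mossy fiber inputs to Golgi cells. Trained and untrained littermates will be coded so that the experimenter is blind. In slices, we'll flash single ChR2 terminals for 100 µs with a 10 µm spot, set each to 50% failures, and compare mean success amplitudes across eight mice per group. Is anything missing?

Experimenter bias would be the first objection from most readers, and your coding deals with it.

My concern is that you are standardizing on how often a response occurs, and then comparing how big it is. If marginal stimulation draws only the smallest possible output from a source, strong and weak sources can look alike, however carefully you match them.

Your terminals may be such sources. With threshold light they can give miniature-sized responses, late and with variable timing, probably because a slow depolarization brings in too little calcium. The resulting current can be around 40% of the unitary response. If training increases the number of vesicles released by a normal spike, both groups might still give miniature-sized successes, and you would wrongly report no change.

I would revise the plan, since a brief flash on a terminal doesn't ensure all-or-none release. Other groups have had mixed results, so check for this in both trained and untrained animals. Build a recruitment curve for each terminal, using 80–100 trials per energy. Compare amplitudes only at the lowest energy where success size and failure rate have stopped changing, with latency near 1–2 ms and jitter near 0.1–0.2 ms. Let the small spot provide your single-fiber selectivity, and require that displacing it by about its own width abolishes the response at that working energy.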